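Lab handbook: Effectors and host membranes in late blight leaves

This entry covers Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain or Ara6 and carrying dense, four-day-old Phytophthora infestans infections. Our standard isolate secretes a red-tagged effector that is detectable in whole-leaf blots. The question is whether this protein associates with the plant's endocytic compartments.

1. Grind without detergent and remove debris, so that membranes survive.
2. Spin at 30,000 × g and **keep the pellet as your main sample**. Most recoverable effector comes from here, probably because plant vesicles retain clathrin as far as the larger early endosomes. Going by coated vesicle size would send this material to waste.
3. Spin the supernatant at 100,000 × g for comparison. The preference is qualitative and known for few effectors, so check yours.
4. Resuspend each pellet without detergent and capture separately on anti-GFP beads. Crude blots cannot guide you, since both pellets can hold bait and effector.
5. Compare eluates from equal leaf weights, as total effector and effector divided by captured bait. Endosomal markers appear in both and cannot decide the matter.
6. Check specificity. Eluates should lack endoplasmic reticulum, Golgi and chloroplast markers, and a similarly tagged protein that stays outside cells. Effector expressed in the cytoplasm should bind a known partner but neither bait.
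7. Report association only, because enclosure needs evidence such as protease protection.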